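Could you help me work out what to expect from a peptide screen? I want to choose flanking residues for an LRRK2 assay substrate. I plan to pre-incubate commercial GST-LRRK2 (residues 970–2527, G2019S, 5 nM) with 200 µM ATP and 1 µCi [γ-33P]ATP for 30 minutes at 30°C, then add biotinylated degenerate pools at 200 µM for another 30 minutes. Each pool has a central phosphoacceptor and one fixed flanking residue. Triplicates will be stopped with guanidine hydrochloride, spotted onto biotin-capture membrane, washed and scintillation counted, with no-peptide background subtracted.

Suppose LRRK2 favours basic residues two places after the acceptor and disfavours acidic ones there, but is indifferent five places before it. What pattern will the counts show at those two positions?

Let's start with what the counter sees, which is 33P retained on the membrane. That should mostly be phosphorylated biotinylated peptide. Free ATP washes away, and any sticking of autophosphorylated LRRK2 also appears in our no-peptide background. Because capture uses biotin, basic peptides shouldn't gain the retention advantage they would have on phosphocellulose.

Could the signal be too small to show a pattern? Assuming a 25 µL reaction, we have 5 nmol of ATP, giving roughly 440 dpm per pmol, and about 0.125 pmol of enzyme. At a rough one to ten turnovers per minute, we get around 1,600 to 16,000 dpm per reaction, with under 1% of the ATP used. That is workable, although poor pools may approach background. We should stay within the membrane's biotin capacity, but equal overloading would mainly scale all pools down together.

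Now suppose LRRK2 contributed nothing. We could still get counts, and even a motif, from a co-purifying kinase, and the no-peptide blank wouldn't reveal it. To dominate, a contaminant at 1% of the enzyme would need roughly a hundred times LRRK2's activity on these pools. That is possible, since LRRK2 is fairly slow, but we have affinity-purified, activated G2019S enzyme and no sign of such contamination. Minor background is likelier. Checking the best pools with a selective LRRK2 inhibitor would cheaply confirm the attribution.

So at +2 we expect arginine and lysine pools well above that position's average, aspartate and glutamate well below it, and most others in between. At −5 we expect roughly equal counts across residues, near the general library level rather than zero, because the degenerate positions still supply good substrates. A fixed serine or threonine may read higher by adding another acceptor. We would choose arginine or lysine at +2 and use whatever suits solubility at −5.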